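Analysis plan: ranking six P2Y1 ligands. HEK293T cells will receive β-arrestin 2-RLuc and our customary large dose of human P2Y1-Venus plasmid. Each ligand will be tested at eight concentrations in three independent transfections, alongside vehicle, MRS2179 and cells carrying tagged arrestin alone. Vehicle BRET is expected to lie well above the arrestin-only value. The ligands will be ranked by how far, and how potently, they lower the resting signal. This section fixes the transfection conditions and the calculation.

A raised resting signal in this assay means that abundant P2Y1 has recruited arrestin before any ligand is added. That is a problem when measuring agonists, whose response can be hidden until the receptor plasmid is reduced. Our endpoint, however, is a fall from the resting signal. Inverse agonists need a raised baseline to act on, and low expression would remove the response we intend to rank. We will therefore use the customary large dose.

For each transfection, we will subtract arrestin-only BRET from vehicle BRET to obtain the baseline elevation, and confirm that donor luminescence is comparable across conditions. MRS2179 at 10 µM, read after 15 minutes, will serve as the positive control for a decrease. Test ligands will be read at the same time point.

Each effect will be calculated as 100 × (vehicle − ligand) / (vehicle − arrestin alone). We will fit concentration-response curves separately for each transfection and rank the ligands by maximal decrease and half-maximal concentration, all at high receptor expression.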